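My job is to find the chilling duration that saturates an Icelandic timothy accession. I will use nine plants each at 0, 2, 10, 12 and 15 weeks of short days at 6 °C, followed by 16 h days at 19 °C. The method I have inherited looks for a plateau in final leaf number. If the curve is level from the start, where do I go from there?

This method reads a dose response off something other than the outcome I want. A level curve then has two meanings: either the dose does nothing, or the measure cannot register what it does. Adding more doses need not distinguish them.

The dose here is cold, the outcome is flowering, and the measure comes from winter cereals. Timothy often keeps much the same leaf number even when it heads only after chilling, possibly because vegetative shoots stall. I could end up reporting saturation at zero weeks for a plant that needs months.

Level counts cannot rule out a response in this species, so my next move is to score flowering itself. I will log heading dates for about 100 days and list the non-heading plants. Tillers will be classed as vegetative, elongating or generative, with main and side tillers tallied apart because main tillers saturate first. Saturation is the duration beyond which heading date and generative percentages stop improving. I will repeat the run and label the answer "at 16 h", since northern material may need no cold at 20 h.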